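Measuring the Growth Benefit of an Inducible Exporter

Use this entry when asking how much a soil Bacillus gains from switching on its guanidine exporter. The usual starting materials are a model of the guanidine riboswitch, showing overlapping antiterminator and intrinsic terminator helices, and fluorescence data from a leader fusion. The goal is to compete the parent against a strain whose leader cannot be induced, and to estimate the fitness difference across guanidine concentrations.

Reporter signal arises when polymerase passes the terminator, whether because the antiterminator formed or because the terminator failed. A supposedly uninducible strain with a faulty terminator makes exporter constantly, so the competition would measure the wrong trait.

1. Transpose the partners of shared terminator pairs, adding one pair per construct and working from each end separately. Changing them all is risky, because even four at the loop end can impair termination with complementarity, GC content and U-tract conserved.
2. Duplicate each reporter, parent included, without the aptamer and upstream antiterminator strand. This isolates termination. Never omit it, since tolerance is poorly known beyond one terminator.
3. Convert each duplicate's fluorescence F to readthrough with (F − B)/(C − B), where B is cell background and C is a matched reporter with no terminator. Reject alleles clearly leakier than the parent, allowing for replicate spread and induction range, because they carry a second defect.
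4. Assay the full leaders with and without guanidine, since too few changes may leave induction intact. Perhaps only two or three will satisfy both tests.
5. Compete the smallest passing allele that stays off, ideally one from each series, so that a fitness difference can be attributed to lost induction.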